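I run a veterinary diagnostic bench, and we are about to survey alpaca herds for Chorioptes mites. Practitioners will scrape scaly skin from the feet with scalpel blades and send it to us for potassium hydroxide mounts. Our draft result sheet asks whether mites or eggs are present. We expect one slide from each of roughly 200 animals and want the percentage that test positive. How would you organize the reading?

Put "mite fragments" and "eggshell fragments" on the sheet as separate findings before any samples arrive. Define the former as detached legs, mouthpart pieces or portions of body, and the latter as split shells, half shells, slivers or scraps. A scalpel can dismember the only mite it collects, and a hatched egg no longer looks complete. With your draft sheet, even a thorough reader could call that animal negative.

Next, train everyone on Chorioptes reference images and have them cover each mount at 100×. Keep ambiguous pieces until they have been photographed and independently reviewed, since plant debris can resemble shell and a stray leg may belong to another kind of mite.

Calculate the percentage as 100 × slides with any accepted finding ÷ slides examined. Show it again using intact specimens alone, and once more without the positives that depend entirely on slivers or scraps.

The case for this comes from limited experience with human scabies, so borrow no numerical correction. Your own percentages will show how much it matters in alpacas. An empty slide still cannot rule out infestation.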